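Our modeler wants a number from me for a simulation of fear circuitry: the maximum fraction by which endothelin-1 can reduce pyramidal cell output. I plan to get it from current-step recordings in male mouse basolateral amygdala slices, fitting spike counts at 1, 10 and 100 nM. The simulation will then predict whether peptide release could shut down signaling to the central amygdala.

That prediction hangs on what I accept as inhibition. Evoked firing in these cells is already gone at 1 nM, so my series would start at the floor, and I'd hand over a maximum of 100% with shutdown built in. That might be real neuronal signaling, but injury and vascular disturbance remain candidates. There is some evidence of narrowed vessels and deteriorating recordings across this range.

I'll measure at 200 pM first, where suppression is partial. At a fixed current step that reliably evokes baseline spikes, I'll calculate fractional reduction as 1 − (spikes in peptide / baseline spikes).

Next I'll step a few fresh slices from 200 pM to 1 nM while watching vessel width, resting potential, and both series and input resistance. A zero can enter the fit only if the tissue doesn't shift, the cell remains in good condition, and stronger current or washout restores firing. The curve between those doses is undetermined, so it would need its own measurements.

Until then, I'll supply the 200 pM reduction as a single-dose effect and leave the maximum unspecified.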